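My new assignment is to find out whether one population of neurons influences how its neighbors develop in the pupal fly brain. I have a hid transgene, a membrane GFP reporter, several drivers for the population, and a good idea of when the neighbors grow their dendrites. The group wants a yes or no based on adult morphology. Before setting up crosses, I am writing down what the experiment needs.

Most people would switch on hid just before growth and check that the cells are missing in adults. Apoptosis can start within hours, so I see the appeal. But Hid must accumulate, the cells must die, and their remains must be cleared. Meanwhile, dendrites may still feel them. I should budget days, with perhaps half the membrane signal present two days after onset, even if almost none survives to adulthood.

First, I will pick drivers with different onsets, including one active at least a day and a half before growth. If I spare single cells by recombining out the killing cassette, I will heat-shock after they emerge but before the driver starts. An early driver may give me fewer isolated survivors.

Second, I will coexpress membrane GFP with hid and prepare controls without hid. I will counterstain and image both at the start, middle and end of growth, and in adults.

Third, I will calculate R = mean GFP / mean neuropil counterstain for each brain, keeping region and depth constant. Loss is 1 − mean R(ablated) / mean R(control). The controls must match in stage, because scaling to adults would confuse removal with changing expression.

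Fourth comes the decision that matters most. I will choose the driver that leaves least during growth, since drivers tied in adults may be far apart then. It must also preserve neuropil layers and input targeting, as very early killing can stop a neuropil from forming.

Fifth, I will compare phenotypes across drivers. A stronger effect with earlier removal suggests masking by lingering neighbors, though drivers can differ in strength too. An unchanged feature speaks only for the period when the cells were largely gone.

My expected lag rests on sparse evidence from one cell type, so my own time course takes priority. To distinguish slow death from slow clearance, I will need soma counts or caspase staining.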